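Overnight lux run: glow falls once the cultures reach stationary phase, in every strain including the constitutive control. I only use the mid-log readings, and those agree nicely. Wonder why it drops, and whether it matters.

The drop is most likely metabolic, and it doesn't matter for your mid-log comparisons. Light production needs oxygen and reduced flavin, plus ATP and NADPH to regenerate the aldehyde substrate. As cultures become dense and run out of nutrients, those supplies fall, so even a constitutive reporter dims.

Keep using a fixed OD window that ends before the control's light per OD starts falling, and compare strains at matched OD. Just don't interpret the late decline as promoter repression. If you ever need stationary-phase expression, check it by RT-qPCR.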